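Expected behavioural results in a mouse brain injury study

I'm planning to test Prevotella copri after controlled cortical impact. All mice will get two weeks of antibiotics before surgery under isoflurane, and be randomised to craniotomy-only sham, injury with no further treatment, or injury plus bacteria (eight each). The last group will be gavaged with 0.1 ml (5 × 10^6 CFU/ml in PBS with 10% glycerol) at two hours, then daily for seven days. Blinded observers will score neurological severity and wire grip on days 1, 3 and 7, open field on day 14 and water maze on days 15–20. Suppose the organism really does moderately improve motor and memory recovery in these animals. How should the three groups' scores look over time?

Let's start with what daily gavage assumes: an animal that tolerates handling and a carrier that does little. That is well established for healthy mice, but ours are freshly injured, and only the treated group gets the tube. Could the carrier mimic recovery? We're giving roughly 0.5 g/kg of glycerol, which is readily metabolised, in just 0.1 ml. Any osmotic effect on brain swelling should be small and brief, and is unlikely to produce a memory benefit weeks later.

Could restraint stress hide the benefit instead? It might nudge early grip and severity scores, so we should test before each day's dose. To cancel a moderate improvement, though, it would need to be substantial and lasting, and these brief gavages end about a week before the open field and maze. Giving the other groups carrier gavages would make attribution to the organism cleaner, without changing our prediction.

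So we draw shams best, untreated injured mice worst and treated mice between them. On day 1, both injured groups should have similarly high severity scores and poor grip, with shams near normal. Both then improve, with treated mice perhaps edging ahead on day 3 and more clearly by day 7. On day 14, any open-field deficit should be partly corrected, although this is the least predictable measure. In the maze, shams should learn fastest, treated mice next and untreated mice slowest, with the same ranking for probe memory. With eight per group, we should expect overlap and partial recovery.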